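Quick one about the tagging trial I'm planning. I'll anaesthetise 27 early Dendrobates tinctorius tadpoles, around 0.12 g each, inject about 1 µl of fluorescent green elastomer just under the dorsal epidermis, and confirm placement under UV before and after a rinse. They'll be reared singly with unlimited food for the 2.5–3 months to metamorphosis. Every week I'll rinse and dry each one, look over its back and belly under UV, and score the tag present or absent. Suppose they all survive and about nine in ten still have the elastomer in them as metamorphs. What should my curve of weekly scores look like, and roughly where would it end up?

Your weekly score needs the tag to be both present and visible, so I'd ask whether growth could hide elastomer that's still there. In a transparent animal that hardly grew, it wouldn't matter much. But these tadpoles are dark, will increase their mass severalfold, and will develop thicker, heavily pigmented skin towards metamorphosis. Melanin absorbs both the UV going in and the green light coming out, and a 1 µl bead can shift or end up under deeper tissue. Checking the belly will recover some migrated tags, but you'll still miss buried ones.

Some animals will probably score absent one week and present the next, so keep checking the negatives. Those reappearances let you estimate detection separately from retention, although permanently hidden tags will still look lost.

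I'd expect your curve to start near 100%, decline unevenly with occasional rebounds, and finish noticeably below the true 90% retention. The endpoint is hard to predict, but my rough guess is 50–80% scored as tagged.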